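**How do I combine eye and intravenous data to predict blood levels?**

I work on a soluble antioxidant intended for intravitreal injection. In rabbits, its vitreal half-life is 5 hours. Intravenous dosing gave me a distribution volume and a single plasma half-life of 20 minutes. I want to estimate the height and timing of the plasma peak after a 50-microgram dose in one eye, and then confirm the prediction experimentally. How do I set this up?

**Best answer:** Most people would first route vitreal loss straight into plasma, which here predicts a peak near 1.4 hours. Keep that scenario, since some drugs do peak early. Others are held up on the way to blood, and their peak can be much later and about half as high.

Simulate that possibility too, by inserting a transit amount B with dB/dt = k1·A − k2·B. Here A = Dose·exp(−k1·t), k1 is 0.139 per hour, and k2·B feeds your intravenous model. Begin with k2 = k1 and vary it threefold each way. At equal rates, Tmax ≈ 1/k1 + 1/ke, where ke is the systemic elimination rate. That gives nearly 8 hours.

The evidence for transit is thin and varies by lab, so test it yourself. Sample frequently from 15 minutes through 15 hours, and continue to 30. Estimate k2 from those plasma values while leaving the vitreal and intravenous rates fixed.

Judge the models by their rise, peak and tail. Total area cannot separate them, because both give dose/clearance.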